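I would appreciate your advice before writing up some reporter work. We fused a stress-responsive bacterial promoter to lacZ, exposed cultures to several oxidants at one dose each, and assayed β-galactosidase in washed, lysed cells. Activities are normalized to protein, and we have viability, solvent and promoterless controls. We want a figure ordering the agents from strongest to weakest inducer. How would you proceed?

A figure drawn straight from those activities could label your best inducer as your worst. Oxidants can inactivate β-galactosidase and may impede its translation, so each bar could be too short by a different amount. None of your controls tests for that, and washing does not repair the enzyme. Build the figure on transcript levels, and establish separately which activities deserve trust.

First, challenge enzyme that has already been made. Prepare extract from untreated cells expressing LacZ, and incubate portions with each agent or its solvent at your experimental dose and duration. Include blanks containing oxidant without extract. Hold back reducing agents until the assay, or they may quench the oxidant and conceal damage. Express retention as treated activity divided by solvent activity.

Second, put a constitutive or operator-deleted fusion through your exact culture treatment. Measure its lacZ mRNA alongside activity, because even that promoter may respond. If activity sinks relative to message, the agent interferes.

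Third, accept enzyme readings only where both tests show no loss outside replicate scatter. Should any agent fail, retest it at a lower dose or use quantitative RT-PCR for the whole panel. The evidence for interference is limited and comes largely from high doses, so yours may pass.

Fourth, grow at least three independent cultures and draw RNA and extract from each flask. Quantify lacZ, the native transcript and a reference such as 16S rRNA. Check that treatment leaves the reference unchanged, and omit reverse transcriptase from control reactions to detect contaminating DNA.

Fifth, compute ΔCt = Ct(target) − Ct(reference). Provided amplification is nearly perfect, transcript induction equals 2^(ΔCt control − ΔCt treated). For enzyme induction, subtract background and divide treated by control specific activity.

Finally, plot both, ordering the agents by mRNA wherever the two differ. Do not adjust activities by extract retention, because intracellular exposure is different. Nor should you attribute the entire gap to damage. Stable LacZ made before treatment dampens short-term induction, and a plasmid promoter can behave differently from its chromosomal copy.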